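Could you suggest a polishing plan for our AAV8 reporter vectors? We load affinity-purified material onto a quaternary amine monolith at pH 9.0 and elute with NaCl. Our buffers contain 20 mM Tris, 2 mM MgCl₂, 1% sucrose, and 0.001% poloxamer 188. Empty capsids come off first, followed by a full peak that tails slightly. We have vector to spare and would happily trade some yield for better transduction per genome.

Most people would begin by narrowing the collection window. That achieves little if the unwanted particles lie beneath the main peak. Full capsids with an externalized VP1 N-terminus can do just that, and their separation depends on magnesium.

Raise MgCl₂ to 10 mM in both buffers before changing your cuts. This level resolves them as a late peak in AAV8, whereas your 2 mM is supported only for AAV9 on a high-resolution monolith. Leave magnesium out of the feed diluent to keep conductivity low, wash with complete buffer, ramp to roughly 250 mM NaCl, and strip. If resolution is poor, scout 2, 5, and 10 mM with small loads.

Keep the main full peak and neutralize it straight away. Reject the following peak by its position, since its mixture of empty and full capsids makes A260/A280 ambiguous. Confirm the separation by reinjection and by probing intact capsids with an antibody against the VP1-unique region.

Finally, compare transduction over a genome-matched dilution series. The potency penalty is only weakly established, so expect a gain of around 20% at best.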